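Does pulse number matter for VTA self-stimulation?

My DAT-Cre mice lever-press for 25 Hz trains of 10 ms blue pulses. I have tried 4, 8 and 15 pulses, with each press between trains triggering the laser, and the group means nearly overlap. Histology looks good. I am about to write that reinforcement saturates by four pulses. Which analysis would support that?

Mice can press only so fast, and even modest dopamine stimulation gets them near that speed when it is continuously available. Your plateau may therefore be a motor limit, and statistics on those counts cannot establish reward saturation.

Add a 1 s lockout starting when the train stops. Each train seems to energize pressing only briefly, so you may see four pulses fail while fifteen keep the mouse working.

Drop any cues and devote each session to one pulse number. Run five 10-minute blocks at 0, 1, 3, 10 and 0 s, using the last to check for tiring. Count presses in minutes 6–10, take square roots, and test pulse number by lockout with repeated measures. Avoid scoring trains earned, which the schedule caps, and confirm that presses during stimulation do not explain the effect.

Verify the timing on your rig, because the evidence is slim and varies by lab. Waits of 3 s upward can suppress mice across the board, though rats can manage 20 s. Shorten yours if everything crashes and lengthen it if nothing moves. Try 5–10 presses per train too. Ratios sometimes destroy responding, but moderate ones can distinguish frequencies in rats. Whether they distinguish durations needs checking.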